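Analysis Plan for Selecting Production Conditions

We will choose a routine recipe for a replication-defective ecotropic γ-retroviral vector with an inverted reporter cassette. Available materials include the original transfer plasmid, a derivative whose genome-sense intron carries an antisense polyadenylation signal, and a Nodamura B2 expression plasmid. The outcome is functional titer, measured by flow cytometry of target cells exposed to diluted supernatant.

The derivative without B2 will be the reference condition. We will not infer that B2 helps it from any benefit to the original. Early termination prevents the double-stranded RNA that makes B2 useful, and the combination can yield less than termination alone.

Because this penalty is thinly documented, each construct will be prepared with and without B2 in at least three independent pairs, with total DNA held constant by empty plasmid. Other additives will be assessed separately.

Only wells below 20% positive will contribute. Titer will equal positive fraction multiplied by seeded cells, divided by inoculum volume in mL. Paired titer ratios will be reported by construct and never pooled across designs. B2 will enter the derivative's recipe only if it reproducibly improves yield.

Dark producers will not justify excluding derivative preparations, since termination silences the plasmid's reporter. Splicing will be judged by target-cell brightness relative to the original. Persistently low titers will trigger a review of splice sites flanking the packaging signal.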